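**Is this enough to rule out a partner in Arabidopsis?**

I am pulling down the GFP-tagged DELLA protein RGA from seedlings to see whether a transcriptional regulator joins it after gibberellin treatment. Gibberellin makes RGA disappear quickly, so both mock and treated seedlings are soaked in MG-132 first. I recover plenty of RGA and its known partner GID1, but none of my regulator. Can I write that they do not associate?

All your seedlings received MG-132, which leaves this negative unresolved. Blocking the proteasome can strengthen the bait and one partner while weakening another, so GID1 cannot vouch for your regulator. The evidence is sparse and comes from human cells, so check it in your plants.

Use a drug-free time course to find a brief gibberellin exposure that leaves recoverable RGA, pooling more seedlings if necessary. Then run mock and gibberellin treatments with and without MG-132 together. Compare background-subtracted regulator signal per unit of precipitated RGA. For now, write "undetected in proteasome-inhibited seedlings."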